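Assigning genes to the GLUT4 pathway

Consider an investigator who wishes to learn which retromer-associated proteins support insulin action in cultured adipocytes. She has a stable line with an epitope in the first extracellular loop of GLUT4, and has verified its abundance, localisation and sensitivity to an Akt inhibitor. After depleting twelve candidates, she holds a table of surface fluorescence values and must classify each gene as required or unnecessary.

Surface measurements of tagged GLUT4 can stay nearly constant under knockdowns that alter endogenous GLUT4, even when routine validation is satisfactory. How widely this occurs is unknown. Each reporter is therefore compared with its parental line across about ten equally depleted regulators, with endogenous transferrin receptor measured in both as a control.

Signals are divided by non-targeting values, and reporter-line ratios are regressed on parental ratios. Acceptance requires a slope near one and scatter consistent with replicates. Agreement for the receptor alone implicates the reporter. Important negatives require retesting in untagged cells.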